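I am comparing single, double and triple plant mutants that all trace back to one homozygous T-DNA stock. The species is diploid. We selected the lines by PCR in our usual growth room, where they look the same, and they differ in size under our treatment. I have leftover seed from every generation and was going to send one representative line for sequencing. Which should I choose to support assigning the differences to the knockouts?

Send every line in the comparison, because none can represent the others. Plants in a PCR-homozygous stock can differ by a large rearrangement adjoining the insertion, and choosing a parent may fix either form. Neither your bands nor your growth room need reveal it. Its frequency is not established, so look directly.

1. Note each line's founder and use the seed generation you treated.
2. Collect long reads and build a separate locus assembly for each line.
3. Calculate window depth over median genome depth, extending several hundred kilobases each side. A duplication raises this from about 1 to 1.5 when heterozygous, or 2 when homozygous. Map its boundaries and orientation with split reads.
4. Assay any variant in individuals from the lines and stock, and test its cosegregation with size.
5. Give the original stock your treatment and look for plants falling into distinct groups.
6. Recreate the decisive genotype with another allele of the shared gene.

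Assign an effect to the knockouts when it holds across independent alleles.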